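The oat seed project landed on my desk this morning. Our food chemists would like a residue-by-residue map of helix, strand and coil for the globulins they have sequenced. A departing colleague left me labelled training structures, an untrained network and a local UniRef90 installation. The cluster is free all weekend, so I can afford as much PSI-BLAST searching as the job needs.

Spare computing time tempts me to run five rounds and keep the last, but that could lose two or three accuracy points. The remote relatives found late probably muddy the local structural signal. I'll instead save the profiles built from rounds 1 and 2 and feed in all 40 log-odds columns, for training chains and oat proteins alike. I'll leave them raw, as a sigmoid hides differences between strong scores and may cost a little. Reports elsewhere disagree, so I'll check this against single early and late rounds, and sigmoid inputs, on validation chains.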